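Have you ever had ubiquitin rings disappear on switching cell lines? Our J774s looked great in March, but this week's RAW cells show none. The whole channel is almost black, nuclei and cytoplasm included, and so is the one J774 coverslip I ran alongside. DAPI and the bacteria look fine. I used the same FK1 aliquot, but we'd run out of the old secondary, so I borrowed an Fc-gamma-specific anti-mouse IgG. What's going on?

The borrowed secondary is almost certainly the problem. FK1 is a mouse IgM, so an Fc-gamma-specific anti-IgG won't recognise it. Your old secondary was probably anti-IgM or an anti-IgG (H+L), which can bind IgM through its light chains. Losing the normal nuclear and cytoplasmic signal, including in the J774s, points to failed detection and tells you nothing yet about the RAW cells.

1. Get an anti-mouse IgM (mu chain specific) secondary and use it at about 1:500 for an hour. An H+L antibody will do as a stopgap. Stain both lines, with a secondary-only control, and the diffuse signal should return along with the J774 rings.
2. If it stays dark, check that the fluorophore matches your laser and filter settings, and image a known bright slide in that channel.
3. If the imaging is fine, try fresh FK1. Alternatively, use FK2, an IgG1 that should work with the borrowed secondary, though it detects monoubiquitinated as well as polyubiquitinated proteins.

You can probably rescue this week's coverslips, since the FK1 should still be bound. If they're in a non-setting mountant, float them off in PBS, wash, reblock and add the correct secondary. Hard-set ones need a longer soak. Choose the same fluorophore as in March so that you can reuse those imaging settings as a starting point.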